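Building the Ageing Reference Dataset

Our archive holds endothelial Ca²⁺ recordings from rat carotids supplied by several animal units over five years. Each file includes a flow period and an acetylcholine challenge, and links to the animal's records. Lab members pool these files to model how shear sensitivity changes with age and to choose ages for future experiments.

Most people begin by keeping every acetylcholine-responsive artery, but that admits tissue whose flow response was silenced at euthanasia.

1. Sort files by killing method and brand. Pentoject, unlike Euthatal, can nearly erase flow responses despite washing, which could mimic ageing.
2. Build the model on CO₂ animals, because they avoid this drug effect.
3. Admit a pentobarbital product only after checking its flow responses against CO₂ in a few age-matched rats. The limited evidence concerns young adult males, so older animals need checking too.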